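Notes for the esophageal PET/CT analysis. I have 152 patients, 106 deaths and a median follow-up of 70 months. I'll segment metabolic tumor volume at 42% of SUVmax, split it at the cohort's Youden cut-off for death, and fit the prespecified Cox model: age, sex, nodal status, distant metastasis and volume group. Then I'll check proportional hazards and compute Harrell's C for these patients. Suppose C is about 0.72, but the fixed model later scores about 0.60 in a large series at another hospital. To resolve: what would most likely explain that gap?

Your 0.72 will be somewhat optimistic, because the same deaths choose the cut-off, fit the coefficients and score the model. However, you have 106 events for about five prespecified terms, and only one threshold is tuned. That search can noticeably exaggerate the volume hazard ratio, but it moves the whole model's ranking much less. My rough estimate of the optimism is 0.02 to 0.04, well short of 0.12. Sampling error in your C, roughly 0.03, could add to that, but would need to be unusually favorable to close the gap.

Case mix can move C much further. Your cohort includes distant metastasis, which makes many patient pairs easy to rank. If the other hospital's series consists mainly of curatively treated patients, that contrast largely disappears, and C could fall by 0.1 even with correct coefficients.

Volume may also transfer poorly. A 42% threshold depends on SUVmax, which varies with scanner, reconstruction and uptake time, so a fixed cut-off can classify similar tumors differently. Since this affects one predictor, it is probably a smaller contribution unless volume dominates your model.

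The likeliest main explanation is therefore a real difference between the hospitals, particularly in stage spread and treatment, with imaging differences and modest overfitting adding to it. Bootstrap the whole procedure, including cut-off selection, and I would expect a corrected C of around 0.69. Then compare the spread of the linear predictor across cohorts and estimate the external calibration slope. A narrower spread with a slope near one points to case mix, while a much lower slope means the predictor effects transfer poorly.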